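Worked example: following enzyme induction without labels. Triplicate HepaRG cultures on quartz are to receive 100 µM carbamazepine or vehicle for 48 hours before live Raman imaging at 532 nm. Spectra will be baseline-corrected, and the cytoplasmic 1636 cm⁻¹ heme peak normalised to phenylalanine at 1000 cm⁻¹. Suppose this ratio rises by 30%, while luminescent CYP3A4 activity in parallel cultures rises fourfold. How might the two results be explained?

Your two measurements cover different pools. The luminescent assay reports turnover mainly by CYP3A4, which carbamazepine induces through the nuclear receptors CAR and PXR. At 532 nm, the 1636 cm⁻¹ band reports resonance-enhanced oxidized, low-spin heme, including many P450s and cytochrome b5, with some underlying signal from other cellular material. Much of that will change little on induction.

That dilution can easily account for the difference. If CYP3A4 supplied a tenth of the starting band and quadrupled while everything else stayed constant, the total would become 0.9 plus 0.4, or 1.3 times control. The tenth is only illustrative, because carbamazepine also induces enzymes such as CYP2B6, and activity depends on reductase supply and heme loading as well as enzyme abundance.

You might worry that carbamazepine itself contributes, since it has bands in the low 1600s. However, it is not resonant at 532 nm, and at 100 µM, even with some accumulation, it should be weak beside resonant heme and the roughly tens of millimolar phenylalanine residues in cellular protein. It is unlikely to supply a 30% rise.

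A shift in heme oxidation or spin state could also alter the band without changing the amount of enzyme. That could affect the exact percentage, but you do not need it to explain an increase accompanied by fourfold greater activity. Keep the laser exposure matched and compare hepatocyte-like regions in both groups.

The likeliest explanation is therefore that both results reflect real induction: CYP3A4 activity rises strongly, while the much broader heme signal rises modestly. Report a 30% increase in the normalized heme band alongside the fourfold activity increase, without treating the Raman ratio as a fold change in CYP3A4.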